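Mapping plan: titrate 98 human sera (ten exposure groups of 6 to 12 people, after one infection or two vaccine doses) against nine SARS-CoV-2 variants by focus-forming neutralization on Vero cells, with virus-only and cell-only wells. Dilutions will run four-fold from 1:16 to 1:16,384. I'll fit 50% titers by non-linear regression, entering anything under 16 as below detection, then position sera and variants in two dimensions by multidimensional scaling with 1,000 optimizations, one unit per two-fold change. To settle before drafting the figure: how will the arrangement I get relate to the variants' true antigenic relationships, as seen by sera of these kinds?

One concern is that titration noise and groups of only 6 to 12 people could decide where variants land. However, each variant is positioned using up to 98 sera, with 882 measurements overall constraining about 210 coordinates. Curve fitting interpolates between your four-fold dilutions, and roughly twofold errors in individual titers should average down to a fraction of a map unit for well-covered variants. That could swap close neighbours, but would hardly rearrange variants separated by several units. Your 1,000 optimizations also make a poor local solution unlikely.

Titers below 16 supply only bounds, so a distant variant recognised by few sera could be less firmly placed. Treating these as thresholds is appropriate, and the problem becomes substantial only if that variant lacks measurable titers from differently positioned sera. Ten exposure groups give you useful protection.

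You should get a good approximation of the antigenic relationships seen by these kinds of sera, with reproducible main clusters and large separations. Differences below about one unit deserve little weight, and rotation or reflection is arbitrary. Go ahead with the figure, showing bootstrap uncertainty regions and confirming that a third dimension does not materially improve prediction of held-out titers.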